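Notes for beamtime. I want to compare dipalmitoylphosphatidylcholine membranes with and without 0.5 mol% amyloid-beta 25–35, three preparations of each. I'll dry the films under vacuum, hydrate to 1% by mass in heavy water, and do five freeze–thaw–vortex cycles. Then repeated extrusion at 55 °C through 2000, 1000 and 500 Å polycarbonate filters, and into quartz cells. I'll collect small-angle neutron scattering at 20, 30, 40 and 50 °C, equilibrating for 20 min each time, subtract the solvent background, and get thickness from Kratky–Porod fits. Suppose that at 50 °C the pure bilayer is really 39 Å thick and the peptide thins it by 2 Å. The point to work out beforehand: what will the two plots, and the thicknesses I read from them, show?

Let's draw ln(Iq²) against q². For an isolated sheet we get a nearly straight line with slope −d²/12, so 39 Å gives about −127 Å² and 37 Å gives about −114 Å². That is a 10% change in slope, which is readily measurable with protiated lipid in heavy water.

Do we really have isolated sheets? Stacked bilayers would add a Bragg peak near 0.1 Å⁻¹ and distort the fit. However, freeze–thawing and repeated extrusion down to 500 Å, well above the 41 °C melting point, should leave overwhelmingly single-walled vesicles, and at 1% they are well separated. Their curvature mainly affects low q, so we fit from roughly 0.03 to 0.08 Å⁻¹.

Could the peptide change the shape of the particles, particularly during the cold steps? It might, but large discs and vesicles share nearly the same sheet scattering in that window. We would need fragments not much wider than the bilayer is thick, or substantial stacking, to spoil the slope, and either would be visible in the curves.

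We should also remember that neutrons report a contrast-weighted thickness. Heavy water in the headgroups lowers the apparent value, while fitting towards higher q raises it slightly. These offsets may amount to a couple of ångströms, but with an identical fitting window they largely cancel between samples. One peptide per 200 lipids contributes very little contrast of its own.

At 50 °C we therefore expect two nearly straight, descending plots, with the peptide line about 10% shallower. We should read approximately 39 Å and 37 Å, with the 2 Å difference more reliable than either absolute value. At 20 and 30 °C the gel-phase plots should be steeper, corresponding to thicknesses roughly in the mid-forties, while 40 °C lies close enough to melting to be more variable.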